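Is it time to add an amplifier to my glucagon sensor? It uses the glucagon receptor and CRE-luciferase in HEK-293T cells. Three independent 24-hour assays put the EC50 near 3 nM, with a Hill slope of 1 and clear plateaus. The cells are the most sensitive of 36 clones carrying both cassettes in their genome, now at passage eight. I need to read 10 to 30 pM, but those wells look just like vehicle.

Yes, amplification is a reasonable next step. The time to distrust a poor EC50 is when it comes from transient co-transfection, which can make a sensor look far less sensitive than it would with an integrated receptor. Your cassettes are already in the genome, and you have screened clones, so take the curve at face value.

With a Hill slope of 1, the fraction of the response range is c/(c + EC50). Your targets therefore produce only about 0.3% to 1% of that range, which is easily lost in well-to-well noise.

Build the amplifier into this clone, for example by having the responsive promoter drive a transcriptional activator that then drives luciferase. Compare it with the parent using vehicle and a full glucagon series in triplicate, adding extra points between 5 and 50 pM. Amplifiers can raise background too, so brightness alone is no measure of success. Look for graded responses across your target range that exceed the vehicle mean plus three standard deviations.

If it passes, confirm that a receptor antagonist blocks the signal and that performance holds in your sample matrix and over further passages.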